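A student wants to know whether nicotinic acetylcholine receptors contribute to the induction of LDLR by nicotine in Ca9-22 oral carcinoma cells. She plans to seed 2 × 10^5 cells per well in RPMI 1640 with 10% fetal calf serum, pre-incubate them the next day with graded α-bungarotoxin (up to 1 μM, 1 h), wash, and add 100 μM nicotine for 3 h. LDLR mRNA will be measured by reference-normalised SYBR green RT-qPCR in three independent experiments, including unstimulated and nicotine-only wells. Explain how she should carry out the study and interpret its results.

Let's follow the toxin first. An hour at up to 1 μM should occupy sensitive surface receptors, given its nanomolar affinity. The wash removes free toxin, so will the block last another three hours? At α7 receptors, dissociation is slow and receptor replacement generally takes hours, so we expect substantial blockade to persist. Block of α9-containing receptors reverses more readily, and heteromeric α3 and α4 receptors are essentially insensitive. We are therefore mainly testing α7-type receptors.

Could the bound toxin lower LDLR mRNA by itself? To erase a twofold induction, it would have to halve the message within four hours. This is a selective extracellular antagonist, and basal LDLR transcription is governed mainly by sterol supply, which is the same across wells. An effect that large is unlikely, and toxin-only wells at the top dose would check it cheaply.

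Now we follow nicotine through to the message. At 100 μM it can activate unblocked receptors, but it cannot readily displace bound toxin. Some also enters cells, so any induction that survives the toxin could come from other receptor subtypes or an intracellular action. Three hours allows new mRNA to accumulate, and losses during extraction and reverse transcription should largely cancel against a stable reference transcript.

She can run the study as planned, giving every well the same washes and fresh medium, and expressing reference-normalised LDLR relative to unstimulated cells. We first need nicotine alone to raise LDLR. If the toxin then reduces that rise towards baseline in a dose-dependent way, she can conclude that toxin-sensitive nicotinic receptors, most likely α7, contribute. Partial inhibition supports a contribution without measuring its exact share. No inhibition would argue against a major α7 role while leaving other subtypes open, which she could test with mecamylamine kept present during nicotine exposure.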